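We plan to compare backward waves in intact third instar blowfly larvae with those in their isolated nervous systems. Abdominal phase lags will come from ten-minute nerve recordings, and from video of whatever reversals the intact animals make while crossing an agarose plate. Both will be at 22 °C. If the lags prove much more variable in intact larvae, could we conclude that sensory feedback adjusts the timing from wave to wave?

One side of your comparison depends on chance appearances of the rhythm. When such appearances are short, each phase estimate rests on very little, and much of the record consists of starting and stopping. Scatter can then grow even if the underlying pattern is steady.

Drosophila larvae seldom offer more than two backward waves together. If your blowflies do likewise, the video estimates will look too variable, and you could credit feedback with what is really sampling error. Count the consecutive waves in each preparation before interpreting any difference.

If the intact bouts are short, try tying a single filament of dental floss around the thorax and leaving it on. Third instar Drosophila treated this way make 3–10 backward waves per bout, with abdominal lags not detectably different from those of the isolated nervous system. The evidence is modest and the cause unknown, so test it on a few blowfly larvae, looking for straight runs of at least three waves under a loop that indents without cutting. If you get them, compare equal numbers of cycles from both preparations, and limit your conclusion to abdominal timing during constriction-induced crawling.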